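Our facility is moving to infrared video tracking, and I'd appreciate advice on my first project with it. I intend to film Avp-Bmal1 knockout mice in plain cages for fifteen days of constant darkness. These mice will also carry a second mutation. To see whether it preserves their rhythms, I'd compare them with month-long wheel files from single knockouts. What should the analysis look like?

That comparison could manufacture a rescue. In one single-knockout line, wheel rhythms usually disappear after some 10 to 20 days in the dark, though weak cage-movement rhythms appear to continue without any second mutation. The reason could be the readout, or differing cohorts and analysis windows.

Not every lab sees the same thing, so film your own mice with and without wheels before describing either genotype as arrhythmic. Track single mutants, double mutants and controls for about four weeks, and judge rescue from the same final week of video in matching cages.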